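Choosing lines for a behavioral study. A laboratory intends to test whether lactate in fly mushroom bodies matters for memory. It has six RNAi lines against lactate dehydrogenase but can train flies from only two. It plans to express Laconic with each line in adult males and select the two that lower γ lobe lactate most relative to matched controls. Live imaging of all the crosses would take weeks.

This selection needs no live imaging, because Laconic still reports genotype differences in mushroom bodies after brief cold fixation. Dissect every line and its control in PBS, fix identically in ice-cold 4% paraformaldehyde for 30 to 45 minutes, and mount. Unmix background and autofluorescence, then average YFP/CFP over each γ lobe. Lactate binding lowers this ratio, so Ldh knockdown raises it. Describe the outcome as relative differences in fixed tissue, and take the two lines with the largest increases over their controls into the memory experiments.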